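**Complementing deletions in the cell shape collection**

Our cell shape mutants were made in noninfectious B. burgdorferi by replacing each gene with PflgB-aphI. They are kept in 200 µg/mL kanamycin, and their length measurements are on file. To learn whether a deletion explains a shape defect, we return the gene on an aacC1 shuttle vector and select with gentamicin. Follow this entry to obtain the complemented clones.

1. **Plan on at least 80 µg/mL gentamicin.** The deletion cassette can roughly quadruple gentamicin tolerance, so the standard 40 µg/mL may yield uncomplemented cells.
2. **Titrate the actual mutant before transforming.** The guideline comes from one background in liquid medium. Include unmarked and aacC1 strains to show the usable range.
3. **Set up duplicate twofold dilutions.** Combine 100 µL of double-strength drug with 100 µL of cells at 20,000/mL, so all strains start equally. Incubate at 34°C in 5% CO2.
4. **Read twice to catch slow growth.** After at least four days, search five dark-field views per well. Check color several days later. The minimum inhibitory concentration (MIC) is the lowest dose leaving wells red without motile cells.
5. **Select at or above the mutant's MIC, well below the aacC1 strain's.** Doubling the mutant's MIC is a sensible, unproven allowance for denser cultures. Keep kanamycin unchanged.
6. **Carry an equally dense no-DNA control to the end, and check clones by PCR.** Growth alone cannot prove that the vector is present.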